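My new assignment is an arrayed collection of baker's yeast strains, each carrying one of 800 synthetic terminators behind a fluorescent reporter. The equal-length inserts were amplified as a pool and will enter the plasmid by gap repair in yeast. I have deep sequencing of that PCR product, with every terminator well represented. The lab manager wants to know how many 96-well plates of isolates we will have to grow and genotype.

A quick simulation from these reads could promise a nearly complete collection that my colonies cannot supply. It assumes that every insert becomes a colony equally well. Bacterial cloning can break that assumption badly enough to lose about half the designs. I do not know how far that carries over to gap repair, so I need to measure it.

I will generate far more independent transformants than we could pick and plate them promptly. Keeping some plates back, I will scrape a population much larger than the planned pick and sequence its plasmid inserts with minimal amplification. Comparing this with the input at equal read depth will reveal any skew.

The scrape gives each terminator's frequency, p. Pilot isolates give u, the pure and readable fraction, and q, the perfect fraction. I will average 1 − (1 − u·p·q)^N over all 800, with zeros for undetected terminators, choose the pick count N, and divide by 96.

If the curve flattens early, I will rebuild the missing set separately, because more plates would mostly hold duplicates.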